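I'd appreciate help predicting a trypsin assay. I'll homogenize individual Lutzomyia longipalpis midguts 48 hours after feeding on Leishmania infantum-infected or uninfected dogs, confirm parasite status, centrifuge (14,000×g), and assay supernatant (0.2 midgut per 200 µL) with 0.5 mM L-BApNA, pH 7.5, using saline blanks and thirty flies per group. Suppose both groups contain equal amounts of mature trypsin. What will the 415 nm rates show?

Equal trypsin should give equal rates unless something else in the extract interferes, so I'll check the amounts. A gut holds roughly 0.5 to 1 µL, making the assay a dilution of at least a thousandfold. That largely removes weak reversible inhibition, and the assay buffer overrides any difference in gut pH.

Could a tight-binding parasite inhibitor survive dilution? It would need to approach the amount of trypsin, which I'd put roughly at a picomole or more per gut. Ten thousand parasites each releasing a hundred thousand inhibitor molecules would supply only about two femtomoles, hundreds of times too little. Spinning also removes intact parasites, so appreciable inhibition seems unlikely.

Haemoglobin gives me pause because it absorbs strongly at 415 nm. Even an undigested meal, though, would supply only roughly 5 to 10 µM haem in the well, or about 0.3 to 0.7 absorbance units, and much is digested by 48 hours. Saline blanks won't subtract this, but a steady offset doesn't change a slope. Meanwhile, the well holds 100 nmol of substrate, and a rise of 0.1 absorbance units consumes only around 5 nmol, so early readings should be linear.

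I expect essentially the same 415 nm rates in infected and uninfected flies, with a ratio near one and overlapping scatter from meal size and digestion stage. Starting absorbances may vary with residual blood, so I'd compare the initial slopes.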